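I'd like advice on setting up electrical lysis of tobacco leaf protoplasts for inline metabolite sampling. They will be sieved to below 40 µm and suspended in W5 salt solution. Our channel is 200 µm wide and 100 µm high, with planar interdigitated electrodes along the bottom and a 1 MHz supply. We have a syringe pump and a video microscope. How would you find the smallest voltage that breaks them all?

Clogging is the usual fear with protoplasts, but your sieve keeps them well below the channel's smallest dimension.

I would think instead about how loose cells distribute themselves when the field is strong only locally. A field that repels them from those spots protects them from its own effects, unless something keeps transporting them back through.

W5 is highly conductive, so I would expect negative dielectrophoresis, a drift towards weak field. For red cells in saline, this deposits resting cells over the electrode centres, where they tolerate voltages that lyse all flowing cells at the edges. That is only a suspicion for your larger cells, which you can check by looking for survivors along the centres. If it holds, watching a motionless suspension would exaggerate the voltage needed, and you would heat your metabolites for nothing.

Find the threshold in a moving stream, by comparing outlet with inlet. Start at 110 µL/hr, about 1.5 mm/s, and make sure that protoplasts emerge intact without power. Apply your highest voltage and wait several transit times. Call lysis complete only if intact cells keep arriving while none depart or lodge over the electrodes. Count the effluent too, since your tall channel may let survivors pass above the strong field. Keep runs short, monitor the outlet against your sample's temperature limit, and confirm that cells return at switch-off. After cooling, lower the voltage by about 1 V per run until survivors appear. Repeat at several speeds, and use the threshold measured at the speed you will sample at.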